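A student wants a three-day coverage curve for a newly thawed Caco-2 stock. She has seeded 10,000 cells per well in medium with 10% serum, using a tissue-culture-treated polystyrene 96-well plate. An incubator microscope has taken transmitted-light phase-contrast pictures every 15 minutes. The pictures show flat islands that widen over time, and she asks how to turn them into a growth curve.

The usual approach is to seed lightly and let serum proteins handle attachment, which has a flaw on gold nanocup sensors. Their signal scales roughly as covered area multiplied by the cell material near the gold per unit area, so poor adhesion weakens it. There, 100 µg/mL polyethyleneimine tends to outperform bare gold, poly-L-lysine and collagen IV for Caco-2, and 20,000 cells give a steadier signal than 10,000. Labs report mixed results, so sensor users should check against bare wells.

Now derive this student's signal. Her plate is treated polystyrene, and phase contrast arises as light crosses the whole thickness of a cell. Closeness to gold never enters the expression, so she needs neither the coating nor extra cells.

Each pixel represents an equal area and is either occupied or empty. It follows that coverage equals cell pixels divided by total pixels. She should segment each frame, check a few outlines by eye, calculate that fraction, and plot the mean of replicate wells against time. Her existing pictures will serve.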